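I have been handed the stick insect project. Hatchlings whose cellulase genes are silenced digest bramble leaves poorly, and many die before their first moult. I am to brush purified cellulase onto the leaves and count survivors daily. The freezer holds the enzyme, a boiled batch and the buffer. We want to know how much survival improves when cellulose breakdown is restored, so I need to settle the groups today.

I should add serum albumin, matched to the cellulase by mass, and plan for the boiled group to land between buffer and active enzyme. These hatchlings struggle to reach protein inside leaf cells, so even a trace on the surface may keep some alive. Comparing active enzyme with buffer would credit that nourishment to catalysis. Active versus boiled will estimate catalysis, and albumin versus buffer will estimate the protein benefit. Evidence for this effect comes from one beetle species, so I will pilot both controls and size the groups for the narrower gaps.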